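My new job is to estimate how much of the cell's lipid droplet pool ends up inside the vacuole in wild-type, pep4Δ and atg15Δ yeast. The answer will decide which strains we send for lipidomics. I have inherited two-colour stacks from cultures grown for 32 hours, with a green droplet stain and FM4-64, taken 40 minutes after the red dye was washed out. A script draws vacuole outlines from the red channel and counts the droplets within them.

These red images arise as dye enters the plasma membrane, moves through endosomes and finally collects in the vacuolar membrane. The script outlines wherever it happens to be. Half an hour is enough in log phase, but early stationary wild type needs about 3 hours, and both mutants often remain incompletely labelled at that point. My inherited outlines could therefore miss vacuoles or enclose whole cells, with errors that depend on genotype. I need new images before ranking strains.

1. I will confirm from growth curves that 32 hours is early stationary phase, fix that as the imaging age and schedule backwards.
2. I will prepare cell-free spent medium from each culture for the pulse, washes and chase. This is a precaution, since fresh medium can inhibit internalization of vacuolar membrane proteins.
3. I will give 2 µM FM4-64 for 5 minutes, wash, and chase at 30 °C. Wild type gets about 3 hours, while each mutant gets a pilot at 3, 4 and 5 hours.
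4. At each time, I will score the fractions with a clear rim and with surface or punctate signal, checking rims against transmitted light. Each strain gets the shortest chase that reliably identifies its vacuole. This choice matters most.
5. I will stagger the pulses so that culture age matches at imaging, because turnover continues during the chase. An extra wild-type sample will get the longest chase.
6. Where labelling stays incomplete, I will outline vacuoles from transmitted light or an independent marker and report the fraction affected. Any protein marker needs validation, as many enter the lumen at this stage.
7. Only then will I divide droplets inside the vacuole by total droplets for each cell.

The evidence behind these timings is limited and qualitative, and extra hours may not give clean mutant rims. My pilot must show whether the red channel is usable.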